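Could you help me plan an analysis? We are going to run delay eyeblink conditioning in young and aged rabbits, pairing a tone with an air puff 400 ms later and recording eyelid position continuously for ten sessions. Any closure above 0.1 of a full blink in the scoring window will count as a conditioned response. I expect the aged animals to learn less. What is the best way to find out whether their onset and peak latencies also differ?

Simply comparing mean latencies could leave you with an ambiguous answer. Informal experience in mice suggests that a 0.1 cutoff lets in small, random lid movements with no learned timing. If these made up more of your aged rabbits' detections, weak learning might pass for poor timing. But small closures could also be immature learned responses, and correcting for size could then conceal a true deficit. How far the mouse picture applies to rabbits is unsettled, so use your own recordings to check.

1. For each age group, plot every response's amplitude against its onset latency, and again against its peak latency. Look at whether the ages differ in size, in timing at a given size, or in both.

2. Fit each latency twice, as `latency ~ age + (1 | rabbit)` and as `latency ~ age + amplitude + (1 | rabbit)`, using single-trial amplitudes. The adjusted answer should match what you see among large responses of similar size at both ages. The plot and the covariate are serviceable tools, though neither has been shown to be the best one.

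3. Run your detector on stretches with no tone or puff, keeping the same threshold, window length and any requirement for a steady lid beforehand. Don't use pre-tone baselines already selected for stillness, because they undercount random movement. For each group, divide the stimulus-free detection rate by the cued detection rate to estimate the share of false detections. This is what lets you choose between conflicting fits.

4. If that share is large, try refitting with a higher cutoff. It may or may not help, so confirm that it removes stimulus-free detections and leaves enough responses from the aged rabbits.

If the two fits agree, report the ordinary comparison. If they disagree and false detections are rare, keep the unadjusted result. If false detections weigh more heavily in the aged rabbits and adjustment narrows the gap, lead with the adjusted result and show the unadjusted one beside it.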